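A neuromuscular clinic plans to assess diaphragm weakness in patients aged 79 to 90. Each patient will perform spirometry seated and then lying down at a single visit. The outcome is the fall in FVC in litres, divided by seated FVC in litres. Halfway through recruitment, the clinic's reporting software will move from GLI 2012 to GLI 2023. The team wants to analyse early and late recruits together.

**1. When does this change of reference matter?**

It matters when results depend on predicted FVC. GLI 2023 predicts slower late-life decline and, in the oldest adults, more volume than any GLI 2012 group, which lowers their percent predicted.

**2. Does a prediction enter this outcome?**

No. Both the numerator and the denominator come from measured litres, which the reference leaves untouched.

**3. How should the team proceed?**

Calculate 100 × (seated FVC − supine FVC) / seated FVC for each patient, and pool early and late recruits as planned.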